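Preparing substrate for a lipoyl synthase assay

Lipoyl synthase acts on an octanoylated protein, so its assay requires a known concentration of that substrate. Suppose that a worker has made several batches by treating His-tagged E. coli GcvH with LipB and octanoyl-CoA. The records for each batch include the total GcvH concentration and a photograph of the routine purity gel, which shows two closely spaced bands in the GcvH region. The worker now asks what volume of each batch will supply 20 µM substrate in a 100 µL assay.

The volume depends on the fraction of GcvH that is octanoylated, and on 12% SDS-PAGE that form is the lower band. Reasoning from mass leads one astray. An extra 126 Da on 16 kDa seems too small to see, so the lower band may be dismissed as a breakdown product, or the upper one taken for the heavier species. Yet small acidic proteins bind SDS poorly and do not migrate strictly by mass. Octanoylation visibly speeds GcvH up, although the mechanism is unproven. Changing to a 12% native gel would make the pair less distinct.

First, establish the band identities. Incubate 25 µM GcvH with 5 µM LipB and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl for two hours at 30 °C, alongside a reaction without enzyme. Verify the product by intact mass.

Second, quench these references and a sample of each batch in SDS loading buffer at 1× final, storing them at −20 °C if necessary. Tune the load and run length of a 12% SDS gel until mixed apo protein and product separate cleanly. Then run the batches beside the apo and no-enzyme controls, without relying on the ladder.

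Third, measure both GcvH bands in each lane, omitting LipB, and calculate f = lower / (upper + lower). The shift is established as qualitative evidence, so calibrate f with known mixtures. Cross-check selected samples by quenching in 0.1% trifluoroacetic acid and running C18 HPLC with an acetonitrile gradient. At 220 nm, the earlier of the two GcvH peaks is apo protein.

Finally, calculate the volume in microliters as (20 × 100) / (f × C), where C is total GcvH in µM. Reversing the bands substitutes 1 − f for f, which makes the best batch look like the worst and carries the error into the synthase assays.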